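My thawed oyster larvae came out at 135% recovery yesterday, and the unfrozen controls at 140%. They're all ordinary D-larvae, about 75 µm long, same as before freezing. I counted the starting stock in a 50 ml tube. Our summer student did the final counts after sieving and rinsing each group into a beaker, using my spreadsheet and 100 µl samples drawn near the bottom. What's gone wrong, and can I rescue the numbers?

Most likely the larvae sank and the samples came from a concentrated bottom layer. D-larvae settle out quickly, and similar inflation in the controls points to counting rather than freezing. I'd check these in order:

1. The beakers weren't mixed well enough. Count three samples from near the bottom of a beaker left standing as yesterday, then three from mid-depth straight after mixing. A drop confirms the bias. Mix up and down with a perforated plunger, because swirling gathers larvae in the centre.
2. The spreadsheet used the wrong volume. If it still assumes your 50 ml tube but the beakers held about 36 ml, full recovery would read as roughly 140%. Ask the student what the volumes were and recalculate one result by hand. The total is the mean count per 100 µl, times ten, times the volume in ml. This takes minutes, so do it before any recounting.
3. The starting stock was undercounted. Sampling high in a settled tube would inflate both recoveries. Suspect this if properly mixed recounts with correct volumes still exceed 100%.

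A volume error is fully correctable if the real volumes are known. For a mixing error, recount today if you still have the groups. Bring each to a measured volume, mix, and count at least three samples totalling 300 or more larvae. Include dead larvae and empty shells for total recovery, and tally live ones separately as day-one survival. Fixed whole groups would also do for totals.

If the larvae are gone and mixing was the problem, absolute recovery is lost. Dividing 135 by 140 gives 96% of control, but I wouldn't report that as survival, since thawed larvae often swim less and sink faster, which would flatter them. Repeat the run, or thaw spare straws if you trust the starting count.

Next time, use the same vessel, volume and mixing for both counts, and make volume a required spreadsheet entry.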